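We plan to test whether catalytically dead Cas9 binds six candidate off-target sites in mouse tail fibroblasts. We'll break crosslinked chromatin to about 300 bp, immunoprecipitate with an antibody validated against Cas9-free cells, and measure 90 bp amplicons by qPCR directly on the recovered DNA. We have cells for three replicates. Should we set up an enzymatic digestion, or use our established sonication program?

Antibody specificity is the usual concern, but your validation covers that. I looked harder at the fact that you're breaking up a limited sample before a lossy procedure. When later steps have to join something to the broken ends, two methods that give equally sized pieces can give very different yields.

That happens in CIRCLE-seq, where enzymatic fragmentation can recover far more circles than sonication and is worth trying before collecting more tissue. The suggested reason is that sonicated ends ligate poorly, and each fragment needs an adapter on both ends to survive.

Your experiment has no ligation, however. The primers sit inside the fragments, so a molecule that spans the amplicon can be counted whatever the state of its ends. Use your established sonication program, confirm the size as you normally would, and run the qPCR with your usual input and negative controls.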